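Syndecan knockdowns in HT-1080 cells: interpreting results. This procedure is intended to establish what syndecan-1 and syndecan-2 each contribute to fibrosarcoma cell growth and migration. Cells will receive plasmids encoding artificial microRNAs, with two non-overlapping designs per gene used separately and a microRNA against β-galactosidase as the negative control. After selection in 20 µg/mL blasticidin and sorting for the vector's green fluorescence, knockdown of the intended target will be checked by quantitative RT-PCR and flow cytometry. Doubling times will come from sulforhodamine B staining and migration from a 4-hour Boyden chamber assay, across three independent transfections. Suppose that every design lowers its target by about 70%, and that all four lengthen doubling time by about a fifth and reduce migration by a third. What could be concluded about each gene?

The obvious reading is that both syndecans support growth and migration, and that neither fully compensates for loss of the other.

Four such similar results raise the possibility of a shared artefact. However, the control cells also express a microRNA and undergo the same selection and sorting, so those burdens are common to all groups. Off-target silencing would require two different sequences per gene to produce the same phenotype by accident. Direct silencing of the other syndecan is similarly unlikely, since both non-overlapping designs would have to recognise its transcript. One syndecan might regulate the other biologically, but that would be part of how it acts, and measuring both in the existing samples would help describe that mechanism.

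Slower growth cannot account for the migration result either. If doubling time rose from roughly 24 to 29 hours, cell numbers would differ by only about 2% after four hours, far short of a third.

The straightforward reading holds. Each gene is needed for the full rate of growth and migration in HT-1080 cells under these conditions, with a 70% reduction in either lengthening doubling time by about 20% and lowering migration by about 33%. These figures describe partial depletion, and they should not be added together, because the two proteins may work in the same pathway.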